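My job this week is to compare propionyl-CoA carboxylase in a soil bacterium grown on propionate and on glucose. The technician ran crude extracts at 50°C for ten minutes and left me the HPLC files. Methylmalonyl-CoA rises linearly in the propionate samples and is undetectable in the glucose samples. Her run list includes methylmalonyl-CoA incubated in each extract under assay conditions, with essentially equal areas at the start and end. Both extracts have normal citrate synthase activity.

The natural first move is to integrate the product peaks and turn the slopes into specific activities. Is there any reason I should not? That calculation misleads when a warm extract hydrolyzes methylmalonyl-CoA during the incubation. An active enzyme can then leave a blank trace, and I would have to look for labeled free methylmalonate made from labeled bicarbonate.

Here, though, the added thioester lasted the full ten minutes in both extracts at 50°C. Any product the enzyme made would have lasted too. The chromatograms can be read as they stand, and an isotope experiment is unnecessary.

I will convert areas to nanomoles with the methylmalonyl-CoA calibration curve, fit amount against time, and divide the slope by the milligrams of protein in the reaction. For the glucose culture, I will convert the smallest detectable peak into an upper limit in the same units. Its citrate synthase activity argues against a failed extraction.

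My report will say that carboxylase activity is present after growth on propionate and below detection after growth on glucose. That fits regulation by carbon source, which I will confirm with independent cultures.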